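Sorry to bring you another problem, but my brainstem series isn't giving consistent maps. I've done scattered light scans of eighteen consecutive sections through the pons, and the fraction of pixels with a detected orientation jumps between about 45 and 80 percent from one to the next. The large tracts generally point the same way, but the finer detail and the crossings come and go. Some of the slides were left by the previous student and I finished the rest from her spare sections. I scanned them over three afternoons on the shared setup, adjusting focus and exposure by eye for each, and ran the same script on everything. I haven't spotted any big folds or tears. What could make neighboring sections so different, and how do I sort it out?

My best bet is a preparation difference between her slides and yours. Scattering depends on the refractive index mismatch between tissue and medium, so removing the wax, using a different mountant, or having one dry or soak in over time changes the signal. Strong tracts survive this, while weak peaks and crossings drop below the detection threshold.

First, plot the detected fraction by preparer and by afternoon, counting only pixels within the tissue. Then rescan two good and two poor slides in one sitting, carefully focused and with identical settings unless they clip. If the gap persists, it's in the slides, and if it closes, it came from acquisition.

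The causes, likeliest first, are these:

1. The preparation differs. Suspect this if results split by preparer. Check her notebook for mountant, thickness, staining and any dewaxing, and look for dry patches. If these are paraffin sections, sort them into still in wax, dewaxed but unstained, and stained. Wax probably adds contrast around fine fibers, so dewaxing can drop gray matter into the noise while sparing tracts, and staining only partly restores it. See whether your losses fall mainly in the pontine nuclei, and confirm by scanning a spare before and after dewaxing. Leave waxed slides in wax, and try staining a dewaxed one. If only the mounting differs, remount one poor slide using the better slides' protocol. Either way, do the rest only if it recovers.
2. Focus or exposure varied. Defocus blends fine fibers, underexposure buries small peaks in noise, and saturation flattens them. Inspect the raw images and histograms, then rescan, focusing at full zoom. Choose one exposure per preparation that puts the brightest tissue at about 80 percent of full scale across all angles. Waxed sections need much less.
3. The shared rig changed. If results split by afternoon, check lamp height, centering, aperture and room light. Take fresh dark and diffuser frames each session, and rescan one reference slide to catch drift.

Once you've found the cause, scan all eighteen in one session, at a consistent interval after mounting if the medium is aqueous. Avoid tuning the threshold per section to equalize the percentages, because noise can pass for crossings. For the same reason, 80 percent isn't automatically the better result: real crossings should recur on a repeat scan.

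If the slides can't be matched, report the large tracts across the series and restrict the gray matter and crossing analyses to comparably prepared sections.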